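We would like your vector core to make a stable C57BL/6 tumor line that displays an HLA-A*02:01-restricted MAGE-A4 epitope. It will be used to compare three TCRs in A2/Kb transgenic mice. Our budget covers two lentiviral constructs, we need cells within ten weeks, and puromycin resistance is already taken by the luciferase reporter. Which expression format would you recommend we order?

I'd recommend two separate constructs, one expressing A2/Kb with linked human β2-microglobulin and the other expressing your epitope as a ubiquitin-fused minigene. The Kb α3 domain engages mouse CD8 and matches your mice, while the fusion releases the exact peptide without depending on proteasomal cleavage, although loading can still fail in mouse cells. A single-chain trimer needs only one vector and bypasses loading, but its linker and unusually high antigen density can distort a TCR ranking.

Order both with EF1α promoters, using blasticidin for A2/Kb and hygromycin for the minigene. Link the hygromycin marker through an IRES so that nothing is added to the peptide's end. Typical doses are 5 to 10 µg/mL blasticidin and 200 to 400 µg/mL hygromycin, subject to kill curves. If the parental line is still open, MC38 is a good choice because it presents antigen better than B16.

Allow three to four weeks for synthesis and virus, three for sequential transduction and selection, and two for validation, mycoplasma testing and banking. That leaves little slack, so ask for sorted pools rather than clones. Keep the A2/Kb-only intermediate, which gives you both a negative control and a target for peptide titrations.

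Before ordering, confirm that all three TCRs recognize the same MAGE-A4 peptide. Make acceptance depend on T-cell recognition of unpulsed cells, with pulsed cells as the positive control, because A2 staining alone doesn't demonstrate presentation. Then check tumor take in about five of your transgenics, as luciferase, resistance markers and human sequences can provoke rejection.

Choose full-length MAGE-A4 instead of the minigene if the TCRs see different epitopes or natural processing is part of your question, accepting that mouse cells may generate the peptide poorly.

If a strong positive target matters more than fine ranking, replace the minigene with a trimer in a separate line. Order the human β2m leader, epitope, (G4S)3, mature human β2m, (G4S)4 and A2/Kb with native Y84 and H74L (mature numbering). Avoid mouse β2m with Y84A or a disulfide trap, since these can leave an A2/Kb trimer entirely unrecognized. Which difference matters is unknown, so validate the design with your epitope.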